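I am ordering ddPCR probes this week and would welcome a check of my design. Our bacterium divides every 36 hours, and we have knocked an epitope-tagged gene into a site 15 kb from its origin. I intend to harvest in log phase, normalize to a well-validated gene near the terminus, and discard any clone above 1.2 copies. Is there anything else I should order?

Order a reference assay for a single-copy gene within 10 kb of the knock-in, outside both homology arms and the vector. Use insert/neighbor as your copy number.

Your present cutoff could reject every correct clone. Replication may occupy much of those 36 hours, so one copy near the origin can read roughly 1.5 against the terminus.

That size is uncertain for your species, so measure neighbor/terminus in log-phase wild type. Also order an assay for the native insertion site, and set your cutoff from its ratio to the neighbor in replicate wild-type cultures.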